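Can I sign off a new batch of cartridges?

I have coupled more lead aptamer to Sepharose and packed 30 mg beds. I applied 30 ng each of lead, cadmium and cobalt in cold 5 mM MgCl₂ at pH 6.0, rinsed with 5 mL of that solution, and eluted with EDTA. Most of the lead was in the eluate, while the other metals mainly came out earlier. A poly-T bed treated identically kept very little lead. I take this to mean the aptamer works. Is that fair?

Best answer: Your reading is sound. I would hesitate if you had loaded in weak HEPES, MES or sodium chloride, where even unrelated DNA retains lead and a high recovery says little about the aptamer. But you used magnesium chloride with a full 5 mL rinse, which keeps that background down, and your nearly empty poly-T eluate agrees. Calculate percentage recovery as usual, as 100 × eluate concentration × eluate volume / mass applied. Record it for each metal on both beds, and release the batch for use under those conditions.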